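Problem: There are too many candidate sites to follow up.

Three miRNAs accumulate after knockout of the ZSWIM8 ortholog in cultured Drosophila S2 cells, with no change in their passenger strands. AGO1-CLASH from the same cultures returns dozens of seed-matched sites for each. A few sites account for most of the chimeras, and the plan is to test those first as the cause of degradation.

The usual approach is to start with the most abundant chimeras, and its weakness is that counts reflect expression and ligation efficiency as well as binding. In mammalian data, this can bury triggers beneath ordinary targets. There it is better to filter on pairing and conservation, then sort by the binding energy of the miRNA's 3′ region.

These libraries, however, come from cultured fly cells, where triggers often are the most abundant chimeras. Fly triggers can also work with little 3′ pairing, so strict pairing filters could discard a real one. Go ahead with the plan.

Order each miRNA's sites by chimera count and take the top few. Knock down each transcript with two independent reagents, and look for an increase in the miRNA while the passenger strand holds steady. Then delete the endogenous site in both normal and knockout cells. Removing a true trigger should raise the miRNA only in the normal cells.

Results vary among laboratories, so let those deletions tell you whether the ranking worked in your cultures.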